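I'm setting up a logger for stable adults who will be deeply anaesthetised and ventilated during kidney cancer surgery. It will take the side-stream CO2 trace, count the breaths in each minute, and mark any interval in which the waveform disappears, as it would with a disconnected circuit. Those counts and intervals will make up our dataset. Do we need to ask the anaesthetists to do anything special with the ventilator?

No, their usual ventilation will do. End-tidal values run several mm Hg below arterial PCO2, which matters when you want to estimate the blood level. That is when a 10-second inspiratory hold and a 4-second expiration are worth requesting in patients like yours. Your logger only needs to see each wave come and go, and a slightly lower plateau changes neither the count nor the loss of signal. A hold could even register as a false disconnection. Check that the logger detects a detached sampling line on the bench, then record the ordinary trace as planned.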